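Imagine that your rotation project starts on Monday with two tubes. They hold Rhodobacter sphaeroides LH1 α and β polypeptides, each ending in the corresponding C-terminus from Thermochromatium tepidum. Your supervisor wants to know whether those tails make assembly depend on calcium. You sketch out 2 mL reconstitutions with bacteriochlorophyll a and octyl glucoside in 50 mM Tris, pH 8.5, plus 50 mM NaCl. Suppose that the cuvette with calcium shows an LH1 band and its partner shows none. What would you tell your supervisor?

You would be tempted to say that calcium is essential. But this chimera does assemble without it, weakly, when the ionic strength is around 0.02 molar. Calcium stabilises the complex and gives you roughly three times as much.

So let's add up what is in your cuvette. Multiply each ion's molar concentration by its charge squared, sum the lot, and halve it. Count the buffer, and a chelator if you use one. Your Tris gives 0.014 and your salt gives 0.050, making 0.064 molar. Up there, the calcium-free band can vanish while the calcium sample carries on at a reduced yield. My money is on ionic strength itself pushing a feeble reaction out of sight. Why is this chimera so touchy? You might suspect the charges on its tails, or that it barely holds together anyway, but those are hunches.

Here is what you do. Above all, leave out the 50 millimolar salt. Plain Tris will serve, with 435 milligrams of base and 221 of the hydrochloride in 100 millilitres. Don't reach for phosphate, which precipitates calcium. And if somebody tells you that a buffer works beautifully for wild type, remember that you still have to try it on your chimera.

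Mix your matched α and β with pigment. Take the detergent from 0.9 percent to 0.75 and then 0.64, watching the B820 subunit band grow. Now make three 2 millilitre portions. Leave the first alone. Give the second 10 microlitres of 1.0 molar calcium chloride, which makes 5 millimolar. Bring the third to 15 millimolar sodium chloride, so that it matches the second in ionic strength. Chill them to four degrees and scan. To see the salt effect for yourself, run duplicates with and without 45 millimolar sodium chloride, each with and without calcium.

Tell your supervisor, then, that the empty spectrum means only that you detected no calcium-free assembly at 0.064 molar, and that you are repeating the experiment at low salt.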